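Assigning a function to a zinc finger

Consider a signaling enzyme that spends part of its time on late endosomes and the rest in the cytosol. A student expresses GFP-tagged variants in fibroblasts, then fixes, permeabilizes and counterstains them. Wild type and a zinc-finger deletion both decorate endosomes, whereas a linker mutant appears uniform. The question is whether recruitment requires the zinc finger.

Most people would first score colocalization on these slides. However, extraction of soluble enzyme can make a small bound remnant look like full recruitment, even beside a visibly dispersed mutant. Processing can also remove properly targeted enzyme. Neither error is universal and the evidence is mixed, so examine every variant both alive and fixed.

Decide from living cells with matched, near-endogenous expression. Draw masks from an independent endosome marker, subtract background, and calculate 100 × summed endosomal GFP / summed cellular GFP. A share well below wild type's means that efficient recruitment requires the finger.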